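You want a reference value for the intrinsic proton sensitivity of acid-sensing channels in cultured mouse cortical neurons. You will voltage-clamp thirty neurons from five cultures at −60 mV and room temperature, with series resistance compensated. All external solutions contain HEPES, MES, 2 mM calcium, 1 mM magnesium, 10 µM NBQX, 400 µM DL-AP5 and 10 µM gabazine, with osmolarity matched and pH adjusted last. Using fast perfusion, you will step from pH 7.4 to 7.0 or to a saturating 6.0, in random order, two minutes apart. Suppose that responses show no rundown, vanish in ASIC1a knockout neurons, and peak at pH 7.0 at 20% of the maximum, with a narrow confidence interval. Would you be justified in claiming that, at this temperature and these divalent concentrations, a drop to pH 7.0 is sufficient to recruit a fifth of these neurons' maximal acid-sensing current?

At pH 7.0 I am on the steep foot of the activation curve, where a small change in proton sensitivity makes a large change in current. The knockout shows that the response requires ASIC1a, and random order without rundown makes incomplete recovery an unlikely bias. Compensation limits the voltage error that would shrink the largest currents, while fast perfusion limits desensitization before the peak. I trust 20% as a measurement in this bath.

My claim, however, is that the pH drop is sufficient, given only the temperature and divalents. Could anything else in the bath be helping? The drugs cannot have acidified it, because pH was adjusted last. NBQX and gabazine are present at just 10 µM, which makes them lesser suspects. AP5 is forty times as concentrated. It binds calcium too weakly to remove much of the 2 mM present, but it is a glutamate analogue, and its selectivity among glutamate receptors says nothing about other channels. ASIC1a gating depends on charged extracellular sites and is sensitive to small charged molecules, so direct modulation at 400 µM is a credible possibility.

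If AP5 increased apparent proton affinity, it would enlarge the response at 7.0 while barely changing the saturated response at 6.0. Normalizing would therefore preserve the error. With a Hill coefficient of three, for illustration, a shift of just 0.1 pH unit would turn a true 11% into 20%. That current would still vanish in the knockout, and thirty neurons in the same solution would give a narrow interval around the wrong reference value.

I cannot tell from these data whether that shift occurs, but none of my controls excludes it, so I would not yet claim sufficiency. I would measure the ratio in the same neurons with and without AP5, in counterbalanced order. Omitting it briefly should be tolerable, since NBQX quiets the network and magnesium blocks most NMDA current at −60 mV. If the ratios agree closely, the claim stands, and otherwise the AP5-free value becomes my reference.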